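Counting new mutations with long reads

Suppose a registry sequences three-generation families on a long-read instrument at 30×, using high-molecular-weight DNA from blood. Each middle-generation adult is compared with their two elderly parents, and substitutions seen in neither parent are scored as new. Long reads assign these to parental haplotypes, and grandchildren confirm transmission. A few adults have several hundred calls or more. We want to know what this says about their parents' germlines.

A call requires absence from parental reads, so begin with how those reads arise. Let a parent be heterozygous, with normal depth D, and let a fraction f of their blood cells have deleted the segment carrying the transmitted allele.

The expected number of reads showing that allele is D(1 − f)/2. Under Poisson sampling, the chance of seeing none is exp[−D(1 − f)/2]. With D = 30 and f = 0.95, almost half of such sites show nothing. Total depth, D(1 − f/2), is still about 16 and can pass filters. Copy-neutral loss should hide the allele without lowering depth.

The offspring is nevertheless a true heterozygote, so allele balance, phasing and transmission all look convincing, whatever the read length. What distinguishes these calls is that they are confined to the lost segment, where the parent also appears homozygous. The procedure follows from this.

1. Model the expected count as b0 + b1 × paternal age + b2 × maternal age, using negative binomial regression with an identity link. For N trios, refer studentized residuals to a t distribution with N − 3 degrees of freedom, at P < 0.05/N.
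2. Locate every outlier's calls on the genome. This matters most, since no established count separates hidden inheritance from hypermutation.
3. Within a cluster, seek a parent whose heterozygous-to-homozygous ratio is low relative to other samples. The formula also predicts occasional alternate reads, so inspect rejected calls.
4. Settle doubts with another parental tissue, which should be heterozygous. Many calls should also be known polymorphisms, unless these were filtered out.
5. Recount outside the segment. Agreement with parental ages leaves no evidence of a raised germline rate.
6. Refit without artifactual or low-quality trios, whose counts can conceal true outliers.
7. Interpret only dispersed excesses. A significant surplus from one parent, against a baseline of about 77% paternal, directs attention to signatures, preconception chemotherapy and biallelic repair defects. Balanced phasing with excess allele fractions under 0.4 suggests postzygotic mutation, including a clone in the offspring's own blood.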